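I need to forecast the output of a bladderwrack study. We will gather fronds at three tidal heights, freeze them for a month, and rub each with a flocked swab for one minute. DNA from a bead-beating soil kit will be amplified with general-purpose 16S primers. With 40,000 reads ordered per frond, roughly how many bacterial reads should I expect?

Calling this a surface sample assumes that friction leaves the underlying material intact. Where that material is cellular and shares the marker being measured, even mild wear can divert much of the measurement.

Wrack has chloroplast-rich outer cells, and our primers will copy their 16S genes. I therefore expect fewer than 40,000 bacterial reads, perhaps far fewer, and promising the full number would overstate our reach for rare taxa. In kelp, swabs give more chloroplast reads than washes, probably through cell damage, and bead kits tend to worsen matters. I can only suspect the same of wrack, and cannot calculate the loss in advance.

To get a figure, I will set our plan against washing on triplicate frozen pieces. The wash is two hours of shaking at 25 °C in phosphate-buffered saline containing detergents and enzymes (1% BFR Peroxyvir). I will clear it for 15 minutes at 300 × g and pellet the supernatant for 10 minutes at 10,000 × g. Wrack is alginate-rich like kelp, where clean DNA beats plentiful DNA, so pellets will go through QIAamp Fast DNA Stool. My forecast for each route will be 40,000 × (1 − f), where f is its measured chloroplast fraction.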